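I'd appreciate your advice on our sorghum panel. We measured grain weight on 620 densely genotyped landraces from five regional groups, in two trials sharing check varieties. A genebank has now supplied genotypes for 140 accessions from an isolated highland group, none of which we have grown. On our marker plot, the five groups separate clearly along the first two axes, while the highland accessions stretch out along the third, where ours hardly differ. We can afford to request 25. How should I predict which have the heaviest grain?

That third axis is what catches my eye. Your candidates vary along it, but your measured lines barely do. If you fitted principal components (PCs) as fixed covariates, as in association mapping, a noisy, unshrunk slope could dominate the highland ranking. Fixed PCs are often harmless, but in a case like yours they could cost a few tenths in correlation.

A fixed group factor is no safe substitute. It usually brings a smaller loss, probably because differences among groups help estimate the effects of alleles that also vary among highland accessions. Here is what I would do.

1. Correct grain weights for trial and block, using the shared checks, and preserve the groups' genetic differences.
2. Construct a genomic relationship matrix G covering all 760 accessions.
3. Run genomic BLUP as y = μ + u + e, with Var(u) = Gσ² and nothing fixed except the intercept. The 25 highland accessions with the highest predicted u are your provisional request.
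4. Challenge that model with the PC and group-factor versions, since experience across labs is uneven and your panel may behave differently. Remove one whole regional group at a time, refit, and calculate the correlation between predicted and observed weights within it. Consider the worst drop as well as the mean, and change only for a consistent advantage. Avoid deciding by random folds, where the models can tie simply because every group is represented.
5. Subtract the leading PCs from G, each as its eigenvalue times the outer product of its eigenvector. If highland accessions have few links left to your panel, treat the request as exploratory.

Should marker effects seem to differ by region, try the elementwise product of the marker matrix cross-product XX′ and a Matérn correlation of leading-PC distances, fitting scale and shape by REML from multiple starts. Keep it only if BIC falls clearly and step 4 supports it. That criterion is not well established, and this model can lose considerable accuracy when its fit is only slightly better.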